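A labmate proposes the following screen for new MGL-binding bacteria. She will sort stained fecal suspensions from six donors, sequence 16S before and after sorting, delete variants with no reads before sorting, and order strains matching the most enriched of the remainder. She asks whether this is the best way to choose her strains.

Some variants in these sorts recur in positive fractions while undetected in the input, and matching strains can bind specifically, even apparent contaminants. Her deletion would lose those leads. She should list them without enrichment scores, since they lack a measured denominator, and test every matching species in pure culture. That establishes whether a strain binds as grown, without placing it in the sort or the donor. Stain with 25 µg/mL MGL in 2 mM CaCl₂, and accept binding blocked by 100 mM GalNAc and, separately, 10 mM EGTA.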